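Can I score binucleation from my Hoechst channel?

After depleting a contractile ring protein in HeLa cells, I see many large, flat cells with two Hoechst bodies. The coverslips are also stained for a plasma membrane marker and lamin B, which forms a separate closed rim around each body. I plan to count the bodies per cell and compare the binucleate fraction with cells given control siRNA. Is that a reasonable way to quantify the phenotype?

Best answer: Yes. DNA spots overstate nuclear number when separated chromosome sets remain within one envelope, as can happen in malaria schizonts arrested before segmentation. In that situation, foci and nuclei need separate counts. Your lamin staining already shows that each body has its own envelope, so you can count each as a nucleus.

Use the membrane channel to assign nuclei to cells, exclude mitotic cells, and score the images blind. Divide the number of binucleate cells by all cells scored, then compare that fraction with the control across independent transfections.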